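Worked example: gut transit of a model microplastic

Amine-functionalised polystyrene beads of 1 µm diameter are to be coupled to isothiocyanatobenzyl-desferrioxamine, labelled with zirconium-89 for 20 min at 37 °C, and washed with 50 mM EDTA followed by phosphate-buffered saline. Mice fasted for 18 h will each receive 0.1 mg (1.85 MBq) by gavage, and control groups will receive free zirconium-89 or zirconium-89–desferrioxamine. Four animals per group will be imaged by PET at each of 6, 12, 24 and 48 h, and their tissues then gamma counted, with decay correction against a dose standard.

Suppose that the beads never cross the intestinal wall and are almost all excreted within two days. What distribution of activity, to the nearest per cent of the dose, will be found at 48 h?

The isothiocyanate forms a covalent thiourea bond with amines on the beads, and desferrioxamine binds zirconium tightly. The EDTA wash removes loosely held metal, so the activity follows the particles. Zirconium-89 has a half-life of about 78 h, leaving roughly 65% at 48 h, and correction against the dose standard removes this loss from the results.

Stomach acid might release a little label, and zirconium that reaches the blood accumulates in bone, which could mimic particle uptake. However, zirconium is very poorly absorbed from the gut, typically at well under 1%, as the free zirconium group will allow one to check. A small released fraction multiplied by such low absorption cannot register at the nearest per cent.

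At 48 h, blood, liver, spleen, kidneys, lungs, brain and bone will therefore each contain 0% of the dose. Roughly 0 to 1% will remain in the gut contents, mainly in the caecum and colon, and about 99 to 100% will have left in the faeces.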